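Can a step be done too thoroughly? Sonication breaks bacteria open to make protein-synthesising extract, but about twice the optimal energy leaves it less active, possibly by releasing interfering material. A warm incubation and another spin then help to restore it.

Subtractive hybridization enriches sequences that distinguish two samples. A longer first annealing improves enrichment, but consumes the single strands needed in the second, so there may be no library at all. In both methods, extra effort carries a cost that eventually outweighs its benefit.

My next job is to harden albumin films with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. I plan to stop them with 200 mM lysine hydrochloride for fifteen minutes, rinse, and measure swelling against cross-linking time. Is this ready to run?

Not with that excess untested. My lysine dose corresponds to the sonication energy or annealing time, and a sluggish stop would make short treatments look too effective. Neither rescue carries over, because only the pattern is shared.

The particular fact I need is that colour forms fastest near 50 mM lysine hydrochloride here, and slower at 200 than at 20 mM, probably owing to added salt. I'll follow 20, 50, 100, 150 and 200 mM at 437 nm, with 50 mM plus 150 mM NaCl as the salt control. I'll choose by conversion at fifteen minutes, keeping the 24-hour plateau only as a reference, and check that rinsed films stop changing.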